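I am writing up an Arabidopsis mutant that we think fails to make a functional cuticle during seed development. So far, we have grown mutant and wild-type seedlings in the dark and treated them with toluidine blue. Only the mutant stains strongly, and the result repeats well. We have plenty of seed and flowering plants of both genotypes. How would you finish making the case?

Test the embryos directly, because mutants with leaky seedlings can have embryos that stain like wild type. Dissect many that fill the seed but have not dried, matching stages between genotypes and discarding damaged specimens. Avoid harvesting early: normal embryos remain permeable after their cuticle looks complete and only begin sealing around mid torpedo. Give them one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, then wash five times in water. Provided wild type stays mostly pale, excess mutant staining supports your claim. Equally pale mutants suggest that the defect appears later.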